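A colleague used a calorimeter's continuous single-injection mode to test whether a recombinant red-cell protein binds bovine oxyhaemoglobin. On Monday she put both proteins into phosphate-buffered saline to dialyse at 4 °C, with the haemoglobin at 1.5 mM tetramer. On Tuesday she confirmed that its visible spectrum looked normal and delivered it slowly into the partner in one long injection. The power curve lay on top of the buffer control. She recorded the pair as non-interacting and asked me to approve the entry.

A calorimetric trace can be flat because millimolar oxyhaemoglobin lost its ability to bind while standing overnight without reductant, even at 4 °C. This happens before loading, so continuous injection is as vulnerable as stepwise titration. The probable cause is superoxide and peroxide from autoxidation attacking surface residues. Her spectrum reports on the haem and cannot exclude that damage. I would mark the entry inconclusive and request the following work.

1. Start with fresh proteins, because reducing the old samples may not repair them.
2. Dialyse both overnight at 4 °C against excess phosphate-buffered saline with fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre. Save the dialysate for dilutions and controls.
3. For a readily fitted repeat, inject about 1.3 mM tetramer in 2 μL portions into 130–200 μM partner at 25 °C.
4. Subtract a complete haemoglobin-into-dialysate run, since tetramers dissociating on dilution contribute heat. One partner per αβ dimer would give 0.5 tetramers per partner.
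5. Cross-check by gel-filtering both proteins into one buffer and promptly injecting 600–800 μM partner into 20–40 μM haemoglobin, subtracting a partner-into-buffer control. Expect only approximate agreement, and note that solubility may prevent saturation. If her partner needs disulphides, she should use this route without reductant as her main experiment.
6. Test a known binder against the original and protected haemoglobin. Binding to the protected sample alone would implicate the handling.
7. If her own protein still gives nothing, change the temperature in case the enthalpy is near zero, then confirm by pull-down or NMR.

Step 6 matters because the case for reductant rests on limited, qualitative experience, and oxidation is an inferred explanation. She should also not assume that EDTA or a different reductant will give the same protection.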